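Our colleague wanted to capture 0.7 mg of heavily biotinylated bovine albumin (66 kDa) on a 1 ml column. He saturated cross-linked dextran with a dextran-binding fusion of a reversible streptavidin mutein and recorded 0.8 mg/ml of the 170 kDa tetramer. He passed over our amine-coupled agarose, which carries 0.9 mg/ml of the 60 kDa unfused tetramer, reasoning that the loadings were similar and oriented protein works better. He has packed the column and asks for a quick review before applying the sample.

The column is probably too small for this load. Its protein content resembles the agarose's only by weight, and most of that weight is anchor and linker. Dividing by the whole tetramer's mass gives about 4.7 nmol/ml for the fusion and 15 nmol/ml for the agarose. The dextran is already saturated, so adding more fusion will not help.

He should rank the resins by density multiplied by albumins bound per tetramer. Two usable sites, at starting efficiencies of 0.75 when oriented and 0.5 when amine-coupled, give 1.5 and 1.0 albumins. Multiplying each product by 66 ÷ 1,000 predicts about 0.47 mg/ml for his resin and 0.99 mg/ml for the agarose. Each fusion molecule does more, but there are too few of them.

At 80% loading, his column takes about 0.37 mg, whereas agarose takes about 0.79 mg. He should repack with agarose. Because the efficiencies are only lightly tested, he should also overload a spare bed for 30 minutes, subtract flow-through and wash protein from the input, and check recovery in the eluate.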